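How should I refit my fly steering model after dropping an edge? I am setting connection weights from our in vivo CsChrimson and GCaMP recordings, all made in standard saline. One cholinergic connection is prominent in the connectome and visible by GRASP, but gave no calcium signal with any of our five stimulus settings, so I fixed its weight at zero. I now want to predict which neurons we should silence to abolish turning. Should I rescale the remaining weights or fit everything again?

Check that zero before doing either. Inhibition in a live fly can hide a working connection at every stimulus setting. Deleting the edge could push its contribution onto other routes and send you after the wrong neurons.

Reimage the dendrites at the contact, first in saline and then after 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, leaving the drugs on. Use four 5 s trains of 10 ms pulses at 40 Hz, spaced by 20 s. Try raising picrotoxin to 300 µM as well, since the dosing is based on just one connection.

These blockers of inhibition also unleash spontaneous activity. Require stimulus-locked responses, and compare with no-retinal or no-driver flies in the same bath, using about 10-20 per group matched for sex and mating state.

If a response emerges, retain the pathway and report that it was silent in saline. Don't use the drugged amplitude as its normal weight, or as proof of direct transmission or state gating. If none emerges, the weight remains unknown. Meanwhile, refit with and without the edge, and favor silencing targets that both versions predict.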